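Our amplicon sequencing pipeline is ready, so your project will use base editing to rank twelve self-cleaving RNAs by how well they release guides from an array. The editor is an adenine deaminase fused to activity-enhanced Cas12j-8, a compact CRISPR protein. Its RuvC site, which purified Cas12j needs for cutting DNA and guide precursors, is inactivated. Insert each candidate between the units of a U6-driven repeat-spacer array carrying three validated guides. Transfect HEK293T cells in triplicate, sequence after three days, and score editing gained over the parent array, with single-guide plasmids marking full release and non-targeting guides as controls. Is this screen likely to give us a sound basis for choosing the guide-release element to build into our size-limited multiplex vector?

Our score depends on the gap between the parent array and the single guides, since that is all the room a self-cleaving RNA has to show a benefit. Inactivating RuvC prevents DNA cutting and also removes the protein's own guide processing, so at first we would expect the parent to edit poorly.

That requirement, however, describes purified protein. In HEK293T cells, the repeats still serve as binding sites for Cas12j, which can shield a repeat and its spacer while host nucleases trim the exposed RNA. The protein may also use a guide that remains attached to its neighbours. Either route could supply working complexes without any added element. With strong U6 expression, an enhanced editor and three days for irreversible edits to accumulate, even inefficient release could bring the parent close to the single guides. Our twelve gains would then be small differences between noisy triplicates, and the largest could easily be luck.

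The inserts also do more than cleave. They leave extra RNA on guide ends, can misfold with spacers, and may contain uridine runs that terminate U6 transcription. Those effects blur editing as a measure of cleavage, but they would also operate in the final vector, so they are fair grounds for choosing. If the parent already works, though, we would mainly be ranking which insert does least harm.

Sharing the editor among three guides could keep even a perfectly processed array below the single-guide plasmids. That applies to every candidate and should not reorder them. The non-targeting controls establish background, but cannot tell us whether release limits editing.

So we should not count on this screen yet. There is a substantial risk, perhaps better than even, that the parent already edits too well for a useful ranking. Before cloning, we should compare it with the single guides at all three sites, at matched doses. A clear deficit would justify the screen, while comparable editing would let us keep the plain array and save the space.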